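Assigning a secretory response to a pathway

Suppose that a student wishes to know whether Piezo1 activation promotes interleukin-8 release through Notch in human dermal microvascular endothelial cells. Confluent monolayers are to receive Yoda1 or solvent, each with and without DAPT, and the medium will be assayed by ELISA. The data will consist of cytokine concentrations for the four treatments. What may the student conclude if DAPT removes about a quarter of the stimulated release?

A loss of that size does not by itself implicate Notch or γ-secretase, because DAPT also weakens the signal that starts the response. In static cardiac microvascular cultures, DAPT given together with 0.5 µM Yoda1 lowers the calcium response by a little under a third. This estimate has limited support, and the effect is not established for dermal cells or other dosing schedules. Nor is it known whether such a drop would reduce secretion. The following controls work in either case.

Begin with calcium, since it determines how everything else is read. Use the same cells, concentrations and timing as for the ELISA, and pair every inhibitor with its vehicle. Incubate with 2 µM fura-2-AM for one hour, wash for 30 minutes, and record for 60 seconds before adding Yoda1. Include controls that receive no Yoda1. Subtract the baseline from each 340/380 ratio trace and compare the areas beneath the traces. The percentage lost is not a correction to subtract from the ELISA result, as secretion need not scale with calcium.

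Then interrupt the pathway at a different step. In the cardiac cultures, inhibiting ADAM10 with 5 µM GI254023X suppresses Notch1 cleavage and target gene induction, as does 10 µM DAPT, yet has no detectable effect on the calcium response. Include it in both the calcium and secretion assays.

Verify each block. Suitable readouts with 0.2 µM Yoda1 are cleaved Notch1 after 30 minutes and HES1, HEY1 and DLL4 mRNA after two hours. Express these relative to the common vehicle control. Both compounds depress resting cleaved Notch1, and a denominator close to background makes fold changes unstable.

For a claim about Notch1 itself, try silencing NOTCH1, because each protease cuts other proteins too. Repeat the calcium recording after this or any other knockdown, ADAM10 included.

Where DAPT leaves calcium unaltered in the dermal cells, this confound is unlikely. Where calcium falls, attribute the release to the pathway only if a blocker shown to spare calcium also reduces it. A loss seen with DAPT alone should be reported as inconclusive, with the smaller calcium signal offered as a possible explanation.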